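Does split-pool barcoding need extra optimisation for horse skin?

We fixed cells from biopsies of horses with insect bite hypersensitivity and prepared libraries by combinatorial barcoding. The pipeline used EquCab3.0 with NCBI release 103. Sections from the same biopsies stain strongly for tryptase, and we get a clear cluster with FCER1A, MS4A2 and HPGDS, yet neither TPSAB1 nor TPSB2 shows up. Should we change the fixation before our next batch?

Leave the fixation alone until you have plotted RET. In that annotation, tryptase appears to carry the symbol of this unrelated receptor tyrosine kinase. Names are attached during counting, so split-pool libraries should inherit the error just as droplet libraries would. Searching tryptase symbols or unnamed loci will miss it.

Sort your mast cell markers by fold change and see whether RET, or another unlikely name, sits near the top. Then take that entry's protein from the reference you actually used. Tryptase is about 275 residues long, whereas true RET is about 1,100. Align it with the human tryptases, looking for high homology and the catalytic histidine, aspartate and serine. Finally, check that the signals coincide with `FeaturePlot(obj, features = c("RET", "MS4A2", "FCER1A"))`.

If everything agrees, write "tryptase (annotated as RET)" on your figures and fix the gene mapping for later analyses. The evidence is strong but indirect, and it cannot tell TPSAB1 from TPSB2. Repeat the protein check if you change references, because other releases may name the gene correctly.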